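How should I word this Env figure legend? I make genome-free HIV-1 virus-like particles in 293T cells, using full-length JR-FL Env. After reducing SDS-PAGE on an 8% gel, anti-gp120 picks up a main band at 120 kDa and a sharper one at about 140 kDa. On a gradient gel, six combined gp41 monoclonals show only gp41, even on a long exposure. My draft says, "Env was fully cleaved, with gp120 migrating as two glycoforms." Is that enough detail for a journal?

Run one more blot with 2F5 at 2 µg/ml, which targets the membrane-proximal external region, after making sure your construct retains the epitope. Add lanes of Env-free particles and a comparable load of known gp160. Any specific signal on the upper band, with the lower unstained, argues for uncleaved precursor. An empty lane counts only when the gp160 control shows up.

The reason is that even six antibodies can stain free gp41 beautifully and miss gp160, and 140 kDa is a plausible position for it. Your draft may overstate cleavage by that band's whole share. This behavior has not been established for Envs generally, so check yours.

For backup, fully digest denatured, reduced particles with PNGase F, not Endo H. With anti-gp120, glycoforms should converge around 60 kDa, while precursor adds a product around 90 kDa. GNA lectin at about 2 µg/ml should also favor a precursor band.

Meanwhile, write "gp120 and putative uncleaved gp160." If the tests agree, describe a mixture and approximate cleavage as lower/(lower + upper) from unsaturated, background-corrected anti-gp120 bands.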